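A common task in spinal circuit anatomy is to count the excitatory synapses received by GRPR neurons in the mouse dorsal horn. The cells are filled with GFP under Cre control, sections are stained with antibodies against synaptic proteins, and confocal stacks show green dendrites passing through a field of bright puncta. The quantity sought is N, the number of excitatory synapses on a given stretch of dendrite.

The customary estimate equates N with the Homer count, which wrongly assumes that all these synapses stain. That count is really dN, where d is the detected fraction. Many GRPR synapses barely stain, so d falls below one by an unknown amount. Bright neighbouring synapses and normal Homer1 mRNA do not measure d. Estimating N therefore requires an independent label. Co-inject Cre-dependent PSD95-tagRFP and GFP viruses, wait roughly 18 days, and count tagged puncta within doubly labelled dendrites. Complete detection remains unproven, and overexpression may change N, so check spine density against fill-only controls.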